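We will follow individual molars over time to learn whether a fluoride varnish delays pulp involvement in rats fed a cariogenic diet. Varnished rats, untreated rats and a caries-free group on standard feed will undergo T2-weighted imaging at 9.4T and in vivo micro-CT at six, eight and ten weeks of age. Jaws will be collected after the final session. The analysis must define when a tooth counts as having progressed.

Progression will be defined by the distribution of signal. Time to first horn brightness is unsuitable because nearly every sound molar would qualify at entry. Rising peak intensity is also unsuitable, since inflammation can advance without a detectable increase.

At each age, we will normalize pulp signal to deep masseter, checking muscle stability with T2 maps. Some of the caries-free animals will supply a brightness threshold and a normal range for the fraction of coronal pulp above it. The remainder will test whether sound teeth stay negative.

A tooth will count as progressed when its bright fraction, measured across adjacent slices, exceeds that range, or when a dark zone appears around an exposure confirmed by micro-CT. Such darkening will be scored as severe disease even if the bright fraction has returned to normal. Brightness restricted to horns will be recorded as indistinguishable from sound, which does not exclude early pulpitis. Group comparisons will account for clustering within rats.

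The fraction is unvalidated, and the underlying patterns rest on limited 7T evidence. We will therefore check final scans against CD43 and CD68 staining.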